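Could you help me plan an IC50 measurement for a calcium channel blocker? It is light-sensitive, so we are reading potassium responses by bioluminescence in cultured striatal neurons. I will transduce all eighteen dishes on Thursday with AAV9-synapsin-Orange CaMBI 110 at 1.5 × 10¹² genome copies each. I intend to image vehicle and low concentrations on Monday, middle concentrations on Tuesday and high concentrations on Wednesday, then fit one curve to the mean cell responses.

That curve could exaggerate potency by counting sensor failure as inhibition. Overexpressed Orange CaMBI 110 forms fluorescent puncta, leaving cells dim and unresponsive, and this can be extensive by day 5, your Tuesday.

Transduce on Thursday, Friday and Saturday so that every session falls on day 4, and spread vehicle and all concentrations across sessions. Evidence for that day is limited, so inspect fluorescence daily from day 3. Replace punctate cultures with fresh ones imaged sooner. Before fitting, exclude punctate cells on appearance alone and report the proportion at each concentration.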